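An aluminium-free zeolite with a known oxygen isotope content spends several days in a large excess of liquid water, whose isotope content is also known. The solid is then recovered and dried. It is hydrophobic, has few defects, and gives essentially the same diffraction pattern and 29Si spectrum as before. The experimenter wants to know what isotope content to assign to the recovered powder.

Small amounts of water enter even a hydrophobic silica framework, where bonds break and re-form using the water's oxygen. This needs neither filled pores nor detectable silanols. Because the structure is rebuilt, diffraction and 29Si NMR cannot justify carrying the starting value forward.

Let the solid start at isotope fraction x0, and let the water stay at xw. If a fraction f of framework oxygen is replaced, the remainder contributes (1 − f)x0 and the new oxygen contributes f·xw. Adding them gives x = (1 − f)x0 + f·xw, so f = (x − x0)/(xw − x0).

Enriched water therefore adds label, while ordinary water leaves about 1 − f of an existing label. After a week of stirring at room temperature, expect f to be roughly a tenth for FER, a third for MFI and up to half for CHA. These guides rest on few preparations, and uptake can level off, so do not scale them linearly with time.

To obtain x itself, compare the dry powder's mass-normalised, short-flip-angle 17O MAS intensity with a standard of known enrichment, allowing several percentage points of uncertainty.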